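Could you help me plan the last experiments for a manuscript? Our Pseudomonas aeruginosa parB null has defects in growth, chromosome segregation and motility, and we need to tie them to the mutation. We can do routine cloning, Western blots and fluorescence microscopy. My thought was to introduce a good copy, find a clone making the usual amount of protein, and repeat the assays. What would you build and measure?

Replace the mutant allele with wild-type sequence at its own locus, and make that strain your main test of causation. Choosing a clone by protein level can mislead you. Plasmids may give roughly double the normal amount without induction, and a single-crossover integrant can show ordinary ParA and ParB bands while neither segregation nor motility recovers. The partners stabilize each other, so subtle imbalance is a plausible explanation, though it is unproven.

First, put the wild-type region, with homology on both sides of the mutation, into a suicide vector carrying sacB. Freeze the integrant, and carry on even if it looks as sick as the mutant.

Next, select the second crossover on sucrose. Excision can leave either allele, so use PCR and sequencing to identify clones free of the mutation, vector and duplicated DNA.

Then culture wild type, mutant, integrant and revertant in identical medium and harvest at the same phase. Expect around 2% anucleate mutant cells during growth in rich medium, and about twice that in stationary phase or minimal medium. Counting 1,000 cells will expose the defect, but count at least 5,000 to support complete recovery. If none of N cells is empty, report a 95% ceiling of about 3/N, which is 0.06% for 5,000.

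Test swimming and swarming individually, since better growth guarantees neither. Blot for both partners, and use immunofluorescence to look for the normal two to four symmetrically placed ParB foci.

If the revertant recovers, the cause lies in the region you replaced. Look for mutations elsewhere mainly if a verified revertant does not. Effects on adjacent genes or ParA remain possible, and because the null also loses ParA, include a partial deletion that keeps ParB's first 90 residues to preserve it.

The integrant warning comes from limited, unquantified evidence. Another expression design might work, and your four-strain comparison will reveal any partial rescue by this one.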